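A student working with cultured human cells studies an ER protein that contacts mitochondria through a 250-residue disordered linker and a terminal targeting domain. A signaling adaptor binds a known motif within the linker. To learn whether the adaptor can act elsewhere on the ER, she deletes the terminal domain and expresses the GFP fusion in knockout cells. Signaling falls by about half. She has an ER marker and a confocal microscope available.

Question 1. Does the decrease show that the adaptor must be near mitochondria?

Answer. Not yet, because she may have lost functional protein. The yeast tether Ist2 mislocalizes and seems to aggregate when its long linker loses the far anchor, even at native expression. Another anchor rescues it, suggesting that both ends need attachment.

Question 2. How can she tell whether this applies?

Answer. The evidence is microscopy of one tether, with mixed results elsewhere, so she must look. She should image the truncation beside full-length protein and the ER marker. An even network including the nuclear envelope is reassuring. Recurring puncta or weak signal call for redesign, since choosing dim cells may not help.

Question 3. What should she build instead?

Answer. She could graft the binding motif onto a well-behaved ER resident, piloting several ER-side spacers because this approach is untested. She should verify localization, then recruitment against a motif mutant, and finally signaling. Adding another mitochondrial anchor would test the native anchor's role but leave the adaptor at contacts.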